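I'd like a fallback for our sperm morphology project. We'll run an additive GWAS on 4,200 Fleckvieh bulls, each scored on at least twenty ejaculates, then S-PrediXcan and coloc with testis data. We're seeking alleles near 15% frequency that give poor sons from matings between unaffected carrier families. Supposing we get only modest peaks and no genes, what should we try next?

Noisy scoring is the usual suspect, but twenty ejaculates per bull should average most of that out.

Look instead at the assumption that every added dose has the same effect. Where the first dose is silent, a test built on equal steps loses power. Unaffected carriers point to just that, and a fully recessive allele at 15% keeps only about a quarter of its chi-square signal. You could abandon a real locus as noise.

Try recessive statistics in both S-PrediXcan and coloc, leaving the dosage weights alone. Carriers can show altered splicing while making normal sperm, so both inputs can track one haplotype. Rescan with 1/0/0 and 0/0/1 codings, take the smaller P value per variant, and flip the 1/0/0 signs so that effects refer to the alternate allele. If the peaks strengthen, pass on the unthresholded results, testing both splicing and expression. Gene P values will be approximate, so inspect background inflation and insist on PP.H4 above 0.8.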